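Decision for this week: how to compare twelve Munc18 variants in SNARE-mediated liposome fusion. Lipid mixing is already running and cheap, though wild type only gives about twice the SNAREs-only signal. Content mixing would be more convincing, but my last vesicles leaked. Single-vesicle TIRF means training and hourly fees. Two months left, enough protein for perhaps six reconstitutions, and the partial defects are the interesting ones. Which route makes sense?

I'd use lipid mixing for all twelve, but spend the first reconstitution widening that twofold window, since partial defects will otherwise disappear into the noise.

Try preincubating the t- and v-liposomes with Munc18 on ice for one to three hours before warming to 37 °C, treating the SNAREs-only control identically. Lower SNARE density should also reduce basal fusion, so compare your current ratios with about one protein per 500 to 1,000 lipids. Titrate wild type from roughly 0.25 to 5 µM and choose a concentration just below saturation, because excess protein can hide weak binding. Measure initial rates, which usually separate better than endpoints.

Use the next three reconstitutions as independent replicates, each with every variant in duplicate or triplicate. Include wild type, SNAREs only and a soluble VAMP2 cytoplasmic domain control, with storage buffer matched throughout. Normalise to the detergent maximum, subtract the SNAREs-only rate and express stimulation relative to that preparation's wild type. Spin the variants and recheck their concentrations first, as aggregation easily passes for a partial defect.

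Keep the fifth reconstitution for titrating the intermediate variants, which helps distinguish weaker binding from lower maximal activity. The sixth can be your spare, or go towards content mixing on the best two or three. Meanwhile, troubleshoot leakage on protein-free liposomes by matching osmolarity and removing detergent thoroughly. You'll still need a leakage control with SNAREs present, such as self-quenched sulforhodamine B in both populations, where dequenching reports escape.

If the pilot window stays at twofold, carry on provided replicates agree within about 10%, and group the variants as normal, impaired or dead without ranking them finely. TIRF is worthwhile only if your conclusion depends on separating docking from fusion, and then I'd ask an experienced collaborator to run two variants.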